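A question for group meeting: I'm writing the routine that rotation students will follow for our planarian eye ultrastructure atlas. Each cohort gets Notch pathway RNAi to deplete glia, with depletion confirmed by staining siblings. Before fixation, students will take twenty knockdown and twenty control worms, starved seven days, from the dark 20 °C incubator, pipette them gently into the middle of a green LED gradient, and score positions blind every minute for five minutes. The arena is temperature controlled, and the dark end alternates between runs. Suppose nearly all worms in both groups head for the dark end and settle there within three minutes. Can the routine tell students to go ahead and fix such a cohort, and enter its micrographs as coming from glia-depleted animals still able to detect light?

Let's consider whether your worms could reach the dark end without detecting light. LEDs produce heat as well as light, and planarians respond to temperature, but your arena is temperature controlled. A tilt, a lingering mucus trail or a preferred wall could attract them, but a cue fixed to the arena would not follow the dark end when you alternate it. Pipetting stirs them into moving, yet gentle release in the middle gives them no direction. They also like to rest at edges, but that would populate both ends, whereas nearly all of yours choose the dark one.

Next I'd ask whether the light could be acting somewhere other than the eyes, since this is an eye atlas. Planarians do have a body-wide light response, but it is driven mainly by near-ultraviolet light, so green is a good choice for testing ocular detection. Dark housing may heighten sensitivity, and a week of starvation may alter activity, but both are standard, shared by the groups and unable to tell a worm which way is darker.

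Then there is the RNAi itself. Notch signaling does more than maintain glia, which would matter if you attributed an ultrastructural change specifically to glial loss. Your label only describes the animals. Failed knockdown could also explain normal behavior, but sibling staining confirms depletion for each cohort, and with nearly all worms responding, a few escapers could not account for the result. Finally, a task that almost everyone passes could hide reduced sensitivity, but you are claiming that they still detect light, which does not require their vision to be normal.

So yes, I'm confident the routine can tell students to fix such a cohort and enter its micrographs as coming from glia-depleted animals still able to detect light.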